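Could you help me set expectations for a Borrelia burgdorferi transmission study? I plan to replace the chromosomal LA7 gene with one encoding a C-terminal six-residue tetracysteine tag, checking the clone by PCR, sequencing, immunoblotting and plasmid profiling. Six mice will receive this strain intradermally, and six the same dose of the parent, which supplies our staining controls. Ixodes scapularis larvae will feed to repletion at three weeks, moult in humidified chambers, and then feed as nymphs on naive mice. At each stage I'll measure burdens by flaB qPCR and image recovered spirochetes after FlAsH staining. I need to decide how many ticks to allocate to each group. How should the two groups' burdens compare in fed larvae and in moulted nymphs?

LA7 helps spirochetes persist in ticks, so a tag that inactivated it could lower burdens. That is unlikely here. Six residues add under 1 kDa, at the opposite end from the export and lipidation signal, and the gene stays at its native locus. Your immunoblot would reveal destabilised protein, and plasmid profiling covers the usual cause of lost infectivity after transformation.

Both strains should multiply in fed larvae and persist through the moult, usually at lower numbers, with individual ticks often differing tenfold. Allocate ticks equally, roughly ten per mouse per sampled stage, plus extras for moulting losses, imaging and nymphal feeding. Expect comparable burdens between groups in both fed larvae and moulted nymphs.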